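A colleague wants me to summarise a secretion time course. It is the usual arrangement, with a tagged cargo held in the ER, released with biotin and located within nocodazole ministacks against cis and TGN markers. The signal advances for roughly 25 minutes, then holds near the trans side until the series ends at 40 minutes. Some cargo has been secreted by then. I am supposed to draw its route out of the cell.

Can I draw an arrow that skips the TGN? Not from this. Each position is a weighted mean of all the fluorescent cargo in a stack. If early molecules have gathered in the TGN while latecomers enter the first cisterna, I get a steady reading between them. The onset of secretion doesn't rule that out.

So I should let the supply run down. I'll ask for samples at 60 minutes and beyond, choosing one with a drained ER and a visible Golgi, and see whether the signal overtakes a trans-Golgi marker.

To learn what the plateau contains, I want immuno-EM from that period, with gold percentages for every cisterna and the TGN in over 15 oriented stacks. Peaks at both ends would expose the average.

To follow what actually left, I want a soluble reporter with a furin site. Fully cleaved protein in the medium and mainly uncleaved protein in lysates would support passage, without proving it alone.

Other groups have had mixed results, so I'll check our own system and draw the arrow through the TGN if all three agree.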